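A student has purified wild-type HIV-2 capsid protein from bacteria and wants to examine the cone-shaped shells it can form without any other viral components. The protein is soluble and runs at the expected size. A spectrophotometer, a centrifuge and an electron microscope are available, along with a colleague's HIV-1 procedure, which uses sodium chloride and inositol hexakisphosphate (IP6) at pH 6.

**Which ingredient most needs changing, and why?**

The chloride should be replaced with glutamate. HIV-2 capsid protein is not expected to assemble even in 3 M NaCl with IP6, yet it does so within minutes in 1 M glutamate. Both sodium and potassium glutamate work, which points to the anion. The student should add protein last, to 200 µM, with final concentrations of 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6, then allow an hour at 37 °C.

**What pH suits the goal?**

The student should choose pH 7.0, where cones and tubes form. Acid favors cones for HIV-1 but mostly small spheres for HIV-2. More cones come from increasing the protein toward 500 µM.

**How can the student tell whether this advice applies?**

Findings differ among laboratories, so the student should try both salts side by side. Absorbance at 350 nm and a gel of the pellet reveal large material, but only microscopy separates ordered shells from clumps. At least 50 particles should be classified from several grid areas.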